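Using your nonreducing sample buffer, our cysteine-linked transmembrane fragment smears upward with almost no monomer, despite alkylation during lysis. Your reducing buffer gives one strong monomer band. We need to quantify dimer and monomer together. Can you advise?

Try a little reductant first. The strong reduced monomer suggests that your fragment is intact but trapped in aggregates when unreduced. About 1% β-mercaptoethanol in the sample buffer can clear the smear while sparing a transmembrane disulfide.

Your dimer may be more sensitive, so run one lysate at 0, 0.5, 1 and 5% in otherwise identical buffer, with empty lanes between because reductant diffuses. Choose the lowest concentration that clears the smear and retains the dimer. Don't substitute equimolar DTT, which reduces more strongly.

Buried cysteines can also escape alkylation during lysis, then scramble once SDS and heat expose them. If no concentration works, add 20 mM N-ethylmaleimide (NEM), fresh from an ethanol stock, to the lysis and nonreducing sample buffers. NEM reaches hydrophobic sites better than iodoacetamide. Keep the pH near 7 and exclude reductants, which consume it. Start with fresh material, because alkylation cannot undo existing bonds, and pretreat intact cells with NEM in PBS for 10 minutes on ice. Let samples stand in sample buffer for 20 minutes at room temperature, then warm to 37 °C for 15 minutes instead of boiling.

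The other candidate is hydrophobic aggregation, which is encouraged by heat, heavy loading and too little SDS. Compare 37 °C with your usual heating, each with and without the extra NEM. Rescue by NEM indicates scrambling. If only the lower temperature helps, keep it, halve the load and ensure at least 2% final SDS. If even the 5% lane smears, another difference between your two original buffers or their handling is responsible.

Should the smear persist, quench cells directly in cold 10% TCA, wash the pellet with acetone and dissolve it in buffered SDS with NEM and 6 M urea, without heating. Oligomers that survive this may have existed in the cells and should be reported as a separate fraction.

For quantification, measure dimer as a fraction of the total signal in the same lane, within the linear range. Keep reductant, heating and time in sample buffer identical, and report the concentration. Treat the values as comparisons between samples rather than proportions in cells, since smearing can hide monomer and reductant can split some dimer. Use 0.2 µm PVDF to retain the monomer. A mutant lacking the linking cysteine is the best check that the dimer is specific.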